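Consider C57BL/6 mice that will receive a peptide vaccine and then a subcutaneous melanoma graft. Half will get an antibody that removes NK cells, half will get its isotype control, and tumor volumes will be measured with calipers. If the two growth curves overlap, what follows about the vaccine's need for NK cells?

Calling NK cells dispensable would treat two terms as one:

Net growth change = increase from lost protection − restraint from the antibody.

Zero requires only that the terms match. Restraint appears to occur with anti-CD4 against MOPC315 myeloma in vaccinated BALB/c mice, though it isn't established for this melanoma.

To look for restraint, take vaccine protection out of the equation: compare antibody with isotype in unvaccinated, challenged mice on the same schedule. If growth slows, pilot an antibody-free test, such as transferring vaccinated donors' cells with or without NK cells. Meanwhile, leave their role unassigned.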